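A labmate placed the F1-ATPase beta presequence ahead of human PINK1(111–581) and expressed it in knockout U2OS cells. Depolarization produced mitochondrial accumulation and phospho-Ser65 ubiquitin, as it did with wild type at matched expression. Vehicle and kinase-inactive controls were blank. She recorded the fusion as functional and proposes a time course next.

PINK1 activation tracks delivery through the TOM complex and an intact helix beginning at Ile111 more closely than it tracks abundance. Direct outer membrane anchors can therefore yield ample protein without detectable phosphorylation, even after depolarization. Her fusion, however, carries a presequence that engages TOM, and it retains the whole helix. That concern does not apply, and her controlled phosphorylation result supports her reading. She should proceed with the time course. Because retargeting results are mixed across labs, she should keep wild type alongside to check that the agreement holds.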